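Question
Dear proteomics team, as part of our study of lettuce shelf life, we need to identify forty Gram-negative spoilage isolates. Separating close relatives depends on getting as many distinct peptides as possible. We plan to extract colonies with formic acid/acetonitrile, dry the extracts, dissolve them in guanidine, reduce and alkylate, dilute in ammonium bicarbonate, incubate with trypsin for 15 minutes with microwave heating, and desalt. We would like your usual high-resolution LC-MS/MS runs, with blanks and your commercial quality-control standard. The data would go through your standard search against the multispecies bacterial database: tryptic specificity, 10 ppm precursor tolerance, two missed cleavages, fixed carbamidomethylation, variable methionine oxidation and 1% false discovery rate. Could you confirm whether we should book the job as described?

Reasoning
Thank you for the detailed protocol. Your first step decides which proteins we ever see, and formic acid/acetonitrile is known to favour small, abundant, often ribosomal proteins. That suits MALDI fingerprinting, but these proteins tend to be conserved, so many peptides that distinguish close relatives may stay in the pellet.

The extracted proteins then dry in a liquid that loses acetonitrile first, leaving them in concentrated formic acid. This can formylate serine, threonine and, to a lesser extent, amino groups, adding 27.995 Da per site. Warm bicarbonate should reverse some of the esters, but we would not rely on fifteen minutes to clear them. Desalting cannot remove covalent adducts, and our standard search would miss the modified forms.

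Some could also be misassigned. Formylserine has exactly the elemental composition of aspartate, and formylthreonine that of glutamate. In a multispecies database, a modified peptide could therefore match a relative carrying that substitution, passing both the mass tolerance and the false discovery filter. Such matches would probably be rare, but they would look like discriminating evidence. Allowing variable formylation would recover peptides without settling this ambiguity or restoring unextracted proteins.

Those adducts should affect only a minority of peptides if you dry the extracts promptly without heat, and LC-MS/MS reaches well beyond the few proteins in a fingerprint, so we would keep your extraction.

The digestion affects every protein, though. Will it go far enough for two missed cleavages to cover the products? Guanidine inhibits trypsin even after dilution, heat can inactivate the enzyme as well as speed it, and fifteen minutes is short. Ribosomal proteins carry a lysine or arginine roughly every five or six residues, so a partly cleaved peptide of thirty residues could easily contain four uncut sites. The instrument could fragment it well, yet our standard search would never consider its sequence. We therefore expect a substantial loss of distinct peptides, although its size depends on your digest. Neither the blanks nor our commercial standard would reveal it, and the false discovery rate counts only wrong matches.

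Please book the runs, but request five missed cleavages, with peptide masses allowed up to about 6,000 Da and length and charge limits to match. Because a larger search costs some sensitivity, we will search the first few files at limits of two through five at 1% false discovery rate, go higher if counts are still climbing, and use the smallest limit near the plateau for all forty isolates.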